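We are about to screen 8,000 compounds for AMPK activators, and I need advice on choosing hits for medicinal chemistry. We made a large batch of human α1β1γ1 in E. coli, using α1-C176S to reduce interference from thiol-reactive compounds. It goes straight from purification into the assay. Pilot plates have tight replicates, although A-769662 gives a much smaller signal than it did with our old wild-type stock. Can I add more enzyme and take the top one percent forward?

Fix the enzyme's phosphorylation state before setting a cutoff, or you may discard the very compounds you want. Wild-type from E. coli arrives with roughly 60% of β1-Ser108 autophosphorylated. C176S is expected to arrive with none detectable. That phosphate stabilises the pocket used by A-769662, so your screen would tend to miss activators that depend on it. Adding enzyme will not remove this bias.

1. Check that your substitution is two residues beyond the conventional Thr172. The evidence is narrow and should not be extended to other cysteines or isoforms.
2. Blot untreated mutant and wild-type at equal loading. Look for matching total α1 and β1, no pThr172 in either, and pSer108 in wild-type alone. Include CaMKK2-treated wild-type to show that the antibodies work.
3. Give the mutant A-769662 and AMP together. Synergistic activation would show that your large batch is functional and worth keeping.
4. Treat portions of both proteins with CaMKK2 and MgATP. This phosphorylates Thr172 and lets Ser108 autophosphorylate. Follow both sites to a plateau, and confirm occupancy by mass spectrometry if you can, as the mutation might affect the pThr172 antibody. The mutant should now respond to each activator separately.
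5. If you specifically want activators of enzyme lacking pThr172, treat the mutant with ULK1 and MgATP instead, starting with 30 minutes. Verify that it gains pSer108 without pThr172 and responds better to 20 μM A-769662 than a control without ULK1. Include an S108A control, since ULK1 also modifies other sites.
6. Scale up your chosen treatment and remove the upstream kinase so that it cannot contribute to the screening signal.
7. Rerun the pilot plates and set the cutoff from the new vehicle and A-769662 controls.

Before committing chemistry resources, confirm the hits with concentration curves on wild-type whose phosphorylation you have measured, matching it to the mutant for any direct comparison.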